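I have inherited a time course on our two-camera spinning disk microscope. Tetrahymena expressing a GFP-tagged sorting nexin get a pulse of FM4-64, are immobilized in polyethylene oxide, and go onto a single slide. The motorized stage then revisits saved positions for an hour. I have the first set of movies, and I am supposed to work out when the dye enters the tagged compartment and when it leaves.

Tetrahymena held under a coverslip can develop what look like multivesicular phagosomes, and these collect FM4-64. More cells are affected as the mount ages, especially in polyethylene oxide. A spinning disk does nothing to change that. In these movies, slide age and chase time rise together, so dye building up in GFP-negative bodies could look like dye leaving my compartment.

I will first view the movies with GFP off, looking for phagosome-sized bodies with smaller vesicles inside. That will give me a written rejection rule and a usable slide lifetime. Then I will repeat the chase with the cells swimming, mounting a fresh aliquot for each time point. After focusing through each cell in the dye channel, I will record only those with few or no such bodies, and log the rejections and slide age.

The artifact has only been described qualitatively, so I cannot assume how much it bends the curve. Comparing fresh and old mounts at the same chase time will help me separate it from real transport.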